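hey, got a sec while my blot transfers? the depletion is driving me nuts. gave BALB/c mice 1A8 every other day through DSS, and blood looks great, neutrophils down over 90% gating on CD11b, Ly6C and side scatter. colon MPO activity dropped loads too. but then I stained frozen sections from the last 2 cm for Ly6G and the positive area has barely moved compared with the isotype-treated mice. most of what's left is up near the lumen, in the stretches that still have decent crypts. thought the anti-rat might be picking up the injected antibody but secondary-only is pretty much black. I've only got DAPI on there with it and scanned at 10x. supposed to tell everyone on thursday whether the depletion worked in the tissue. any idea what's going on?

My bet is that the depletion worked and most of what's left is epithelium. Distal colonocytes make plenty of Ly6G protein themselves, even in healthy mice, which fits signal near the lumen over surviving crypts. Leftover neutrophils should favour ulcers and submucosa. The possibilities, in order, are:

1. Epithelial Ly6G is swamping your area measurement. You'd see a band or columnar outlines around oval nuclei. Exclude the epithelium and count cells instead. Subtracting a healthy baseline won't work, because DSS changes how much epithelium there is.

2. The primary is sticking to mucus or debris, which secondary-only won't reveal. This sits above the cells, without intact nuclei. Exclude the lumen, titrate the primary and run a matched isotype stain.

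3. Some neutrophils survived. These would be small, separate cells with ring or lobed nuclei. Your MPO drop argues against there being many, so I wouldn't change the dosing yet.

Today, put your existing slides under 40x or 63x, which may settle it. Then stain spare sections overnight with rabbit or goat anti-neutrophil elastase, plus Ly6G and an epithelial marker such as E-cadherin, all from different hosts. S100A9 can replace elastase, though inflamed epithelium can express it too. Watch out for the usual EpCAM clone, G8.8, because it's rat and your secondary will see it. Include healthy colon if you have any, where I'd expect the same band distally and little or none proximally.

Count elastase-positive, E-cadherin-negative cells with neutrophil nuclei, blinded, in five to ten fields per mouse, scoring ulcerated and intact stretches separately. Report them per millimetre of muscularis mucosae, since oedema inflates area. You need that independent marker anyway, because injected 1A8 can mask Ly6G on survivors. If you can't get the antibody in time, use an MPO stain or count neutrophils on H&E.

For Thursday, I'd say: "Blood neutrophils are down over 90% and colon MPO is strongly reduced, which supports tissue depletion. The remaining signal is probably from distal colonocytes, which also express Ly6G, and I'm checking with an independent marker."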